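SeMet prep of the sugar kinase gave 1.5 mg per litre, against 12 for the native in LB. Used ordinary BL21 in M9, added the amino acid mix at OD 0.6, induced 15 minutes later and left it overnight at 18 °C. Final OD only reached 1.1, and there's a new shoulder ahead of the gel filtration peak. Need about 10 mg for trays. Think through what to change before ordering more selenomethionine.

My best bet is that I'm mainly short of cells. A final OD of 1.1 means less than one doubling after induction, and SeMet, minimal medium and cold all slow growth. Ordinary BL21 is fine for feedback inhibition.

Next time I'll use an M9-adapted starter, 0.4% glucose, trace metals, thiamine and baffled flasks, and grow to OD 1.0 at 37 °C. Then I'll add, per litre, 100 mg each of Lys, Phe and Thr, 50 mg each of Ile, Leu and Val, and 60 mg of L-SeMet, inducing 15 to 30 minutes later.

First, I can compare 18 and 25 °C in 50 mL cultures with ordinary methionine, running soluble and pellet fractions on a gel. Poor yield there implicates the medium or induction, while good yield points to SeMet toxicity, for which I'd try 6 hours at 25 °C or PASM-5052 autoinduction.

The shoulder is probably aggregate, perhaps from oxidation. I'll use degassed buffers with 1 mM TCEP, purify quickly and pool only the main peak. Reducing and non-reducing gels will reveal disulfides, and intact mass will check incorporation at 47 Da per methionine.

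Even unimproved, 7 litres gives 10 mg and uses 420 mg of SeMet, so 1 g is enough. Meanwhile, I can set small drops with what I have, seeding from native crystals if available.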